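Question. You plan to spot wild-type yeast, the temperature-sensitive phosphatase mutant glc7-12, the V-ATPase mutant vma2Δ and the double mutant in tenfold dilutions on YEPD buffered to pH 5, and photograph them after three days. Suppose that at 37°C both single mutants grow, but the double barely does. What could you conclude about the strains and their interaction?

Model answer. The label "temperature-sensitive" is being applied on a medium chosen to suit a different mutation. A conditional defect depends on the whole environment, so a temperature that stops growth on one recipe may allow it on another. Here the buffer is included for vma2Δ, but glc7-12 sits on it too. Anyone expecting an empty row would blame the strain or incubator, and might discard a sound experiment.

In fact, pH 5 YEPD suppresses glc7-12, for unknown reasons, and the expected defect appears in the double mutant. The result indicates a negative interaction if the double's fitness, relative to wild type, falls well below the product of the singles' on that plate. To confirm suppression, spot glc7-12 and wild type on buffered and unbuffered YEPD at 25°C and 37°C. At 37°C, the mutant should grow only with buffer. Suspect the strain or incubator if it grows on both.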